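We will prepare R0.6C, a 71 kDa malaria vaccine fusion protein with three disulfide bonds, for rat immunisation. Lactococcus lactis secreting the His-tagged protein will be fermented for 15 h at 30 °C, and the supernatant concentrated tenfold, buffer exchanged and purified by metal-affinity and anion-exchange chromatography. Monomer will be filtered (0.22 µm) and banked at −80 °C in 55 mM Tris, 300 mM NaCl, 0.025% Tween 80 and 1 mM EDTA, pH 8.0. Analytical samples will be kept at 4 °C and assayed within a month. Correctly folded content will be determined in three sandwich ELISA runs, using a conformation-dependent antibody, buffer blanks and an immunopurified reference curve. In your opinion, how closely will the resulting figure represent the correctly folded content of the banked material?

The figure should represent the banked material well, to within ordinary ELISA precision, roughly 10 to 20% of the measured value. The conformation-dependent antibody selects for the relevant fold, the immunopurified reference sets the scale, and blanks and three runs account for background and assay variation.

The analytical samples sit at 4 °C while the bank is frozen, so I considered whether they might lose the epitope before being assayed. That would require appreciable proteolysis, aggregation or disulfide rearrangement within a month in the cold. Two chromatography steps should remove most protease, EDTA suppresses metalloproteases and metal-catalysed oxidation, and Tween 80 limits adsorption and aggregation. Disulfides can exchange at pH 8, but this needs free thiol, and with the cysteines paired and no reducing agent present there should be very little. Any drift is therefore likely to be smaller than the assay's scatter, as is the effect of thawing the bank once.

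I would report the mean and spread of the three runs as the bank's correctly folded content and use that mean when planning the rat doses.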